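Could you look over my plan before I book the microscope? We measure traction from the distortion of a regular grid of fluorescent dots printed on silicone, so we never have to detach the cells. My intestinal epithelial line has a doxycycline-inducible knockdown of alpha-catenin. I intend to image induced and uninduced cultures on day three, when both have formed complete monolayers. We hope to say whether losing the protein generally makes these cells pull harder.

Add induced and uninduced cultures seeded to reach about 80% coverage that same day. Controls can lose over half their traction on closing, so knockdown cells that merely stay level could switch from looking weaker to looking stronger. Whether yours do is unknown.

Run all four conditions together, with equal induction time, at least three times independently. Calculate ln(induced/uninduced traction) per coverage, then the closed minus subconfluent difference with its confidence interval. Plot absolute traction too. If only controls fall, report that knockdown cells lack the drop at confluence, which does not establish greater contractility.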